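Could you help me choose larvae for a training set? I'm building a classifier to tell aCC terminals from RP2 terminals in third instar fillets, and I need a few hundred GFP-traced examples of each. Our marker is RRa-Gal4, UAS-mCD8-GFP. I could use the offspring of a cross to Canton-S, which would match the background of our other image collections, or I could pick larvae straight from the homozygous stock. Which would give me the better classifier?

Take your larvae from the homozygous stock, because you need two copies of the whole driver-GFP chromosome to see RP2 at this stage. The Canton-S offspring would carry one, which labels essentially only aCC. Your classifier would have almost no RP2 examples to learn from, however many fillets you imaged.

Results differ between labs, so run a small pilot first.

1. Rear homozygous and outcrossed larvae in parallel vials at 25°C.
2. Stain third instars for GFP and HRP, and image them at identical settings.
3. Count hemisegments with labeled RP2 terminals on muscles 2, 9 and 10. Use aCC on muscle 1 to confirm that the stain worked.

If RP2 appears mainly in homozygotes, proceed with them and expect examples in each segment. If one copy also labels it well, either source is usable. If neither does, you will need another RP2 marker.

For the full collection, trace both classes from the same homozygous animals, so that the classifier cannot learn genotype in place of cell identity.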